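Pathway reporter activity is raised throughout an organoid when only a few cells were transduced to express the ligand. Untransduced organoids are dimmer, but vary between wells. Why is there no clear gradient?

Most likely the ligand reaches the whole organoid at a concentration that saturates the reporter. Organoids are small, and overexpressed ligand can accumulate in the lumen, matrix and medium. A stable reporter flattens the pattern further by integrating days of signalling.

The variation in untransduced wells suggests background activation too, from medium components, endogenous ligand or differences in organoid size. If those organoids share wells with transduced ones, they may also be receiving secreted ligand.

The quickest test is to give untransduced reporter organoids fresh medium, medium conditioned by transduced or untransduced cultures, a ligand dose series, or a pathway inhibitor. Activation specific to medium from transduced cultures indicates spread through the medium, although a negative result leaves luminal spread possible. The dose series shows whether your signal is at the ceiling, and the inhibitor defines the floor.

To recover a gradient, reduce pathway agonists in the medium for 24 to 48 hours if tolerated, use fewer producing cells, and induce expression briefly, sampling at about 4, 8 and 24 hours. Measure a destabilised reporter or target transcripts against distance from the nearest producer, using size-matched organoids and one matrix lot.

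If activity remains uniform, the range may exceed the organoid's size. Try an organoid-derived monolayer, with membrane-tethered ligand as a short-range control.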